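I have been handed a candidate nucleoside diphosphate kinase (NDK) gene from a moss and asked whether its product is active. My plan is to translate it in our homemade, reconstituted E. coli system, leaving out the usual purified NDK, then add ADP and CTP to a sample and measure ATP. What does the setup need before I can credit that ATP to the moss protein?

A translation mix can show NDK activity even when nobody adds NDK. In particular, trigger factor preparations can carry high NDK-like activity that outlasts stringent repurification. That knowledge comes from one laboratory's stock, but I should treat ours as a possible carrier, or I could call a dead protein active.

So my biggest decision is to drop trigger factor, which peptide synthesis does not require. Products that need it for folding are untested in the cleaned mix, so a negative result would not rule this gene out.

Next I will put the other proteins over two successive affinity columns in stringent buffer. The ribosomes get two washes in buffer containing 0.33 M KCl, 1% Triton X-100 and 1 mM DTT, pelleting at 150,000 g for 2 h at 4°C, followed by exchange into low salt.

Adenylate kinase makes ATP from ADP alone, so I will subtract readings taken without CTP. I expect some background to remain, and I will call the moss protein active if its CTP-dependent ATP clearly exceeds that of the cleaned mix without mRNA.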